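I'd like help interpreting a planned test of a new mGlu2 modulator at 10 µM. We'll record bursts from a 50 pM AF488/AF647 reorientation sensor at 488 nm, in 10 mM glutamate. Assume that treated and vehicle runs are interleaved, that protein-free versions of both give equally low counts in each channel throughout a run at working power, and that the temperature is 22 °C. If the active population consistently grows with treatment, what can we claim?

A reviewer's first thought might be sample ageing, but interleaving spreads that across both conditions. Mine is that the treatment changes the solution through which you observe the target, and optical changes in a medium can pass for biology. Bacteria that bleach a dark wood extract, for example, can seem not to grow when judged by optical density.

Such an error needs the medium to contribute a signal. The modulator BINA does so at 488 nm, which is why AF488 users cut it from 10 to 1 µM. Your compound, given those matching protein-free counts, adds no detectable light. Stay at 10 µM, analyse the bursts normally, and report that it favours the reoriented state of mGlu2 in the presence of glutamate.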